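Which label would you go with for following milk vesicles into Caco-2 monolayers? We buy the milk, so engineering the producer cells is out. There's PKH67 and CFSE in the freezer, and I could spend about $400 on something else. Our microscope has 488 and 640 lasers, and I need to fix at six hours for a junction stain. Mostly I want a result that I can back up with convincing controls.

I'd buy a water-soluble far-red NHS ester, such as sulfo-Cy5 NHS, or Alexa Fluor 647 NHS if your price allows. It binds vesicle proteins covalently, survives fixation and permeabilization, and leaves 488 free for ZO-1.

1. Purify before labeling, because casein and whey proteins also take up the dye. Skim the milk, remove casein by acidifying to pH 4.6 and spinning, then filter, neutralize, concentrate and run size exclusion. Use raw milk if available and avoid UHT.
2. Label about 100 µg of vesicle protein with 20 to 50 µM dye for an hour at room temperature in bicarbonate at pH 8.3. Keep Tris, glycine and BSA out of the reaction, and store the dye dry in single-use portions.
3. Quench with 50 mM Tris and remove free dye by a second size exclusion run.
4. Try 5, 20 and 50 µg per mL apically for six hours. Wash, fix in 4% paraformaldehyde for 15 minutes, and permeabilize briefly with 0.1% Triton for the junction stain.

For controls, use untreated cells, dye without vesicles taken through the whole procedure, and labeled vesicles at 4°C to show surface binding. Cold can loosen junctions, so make that a one-hour comparison with a matched 37°C well. The most persuasive addition is the soluble protein fraction from your first column, labeled and dosed at equal fluorescence, which tests whether soluble milk protein could give the same picture.

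If you add a detergent-lysed control, check its eluate for particles and fluorescence before counting it as a blank. Brief Triton treatment before CFSE labeling can leave pelleted preparations just as bright, possibly through surviving vesicles or protein aggregates, though your purer preparation may behave differently.

Take z-stacks with identical settings and add a 488 phalloidin stain in a parallel well, since vesicles caught in the brush border can look internalized. The signal shows uptake of labeled protein, so it won't by itself prove intact vesicles or cargo delivery.

CFSE is a reasonable free alternative for a pilot, with the junction stain moved to 640, though it bleaches faster and competes with green autofluorescence. I'd skip PKH67, because it forms vesicle-sized aggregates, labels residual milk fat and can be extracted during permeabilization.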